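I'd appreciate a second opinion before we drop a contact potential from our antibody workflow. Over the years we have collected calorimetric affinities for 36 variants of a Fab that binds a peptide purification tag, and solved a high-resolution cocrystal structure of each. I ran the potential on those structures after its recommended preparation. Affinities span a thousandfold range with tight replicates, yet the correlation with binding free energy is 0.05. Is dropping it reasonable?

Yes. Had you generated the variants from one template, I would ask you to try another model builder first, since shared modeling errors can hide a good score. Your potential saw an experimental structure for every variant, so that explanation does not apply.

Finish with the standard checks. Verify chain assignments, plot score against RT ln Kd to spot outliers, and bootstrap the 36 variants for a confidence interval. If its upper end falls below what you need for ranking, retire the potential for this Fab and test alternatives on the same structures.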